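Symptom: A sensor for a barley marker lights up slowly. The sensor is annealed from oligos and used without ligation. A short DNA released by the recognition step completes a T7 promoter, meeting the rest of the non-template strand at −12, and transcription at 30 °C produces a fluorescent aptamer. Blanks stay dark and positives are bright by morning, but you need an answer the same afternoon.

Likely cause: The nick is in the slower strand. At −12, a non-template nick roughly doubles response time even with correct annealing, whereas a template nick performs close to an intact promoter.

Remedy: Make the non-template strand continuous through an upstream docking arm, the promoter and the aptamer region. End the template strand's 3′ end at −12. Have the released DNA bind the arm and supply the missing template bases, in at least equimolar amount. The twofold figure rests on few constructs, so compare early slopes for both layouts alongside intact and activator-free controls.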